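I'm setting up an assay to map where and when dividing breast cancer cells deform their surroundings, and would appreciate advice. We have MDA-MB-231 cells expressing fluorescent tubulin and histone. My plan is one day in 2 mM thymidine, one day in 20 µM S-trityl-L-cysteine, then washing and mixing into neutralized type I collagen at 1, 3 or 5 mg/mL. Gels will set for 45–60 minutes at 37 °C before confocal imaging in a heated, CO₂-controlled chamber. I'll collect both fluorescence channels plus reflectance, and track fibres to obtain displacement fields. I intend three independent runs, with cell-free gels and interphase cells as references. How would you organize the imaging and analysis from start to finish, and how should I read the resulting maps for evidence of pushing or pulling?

Let's start with what reflectance sees: light scattered by fibres, mostly those near the imaging plane. Drift, gel settling and the moving cell edge can all resemble deformation, so we mask the cell and register on distant fibres. Without division forces, we'd see only reference-level motion, unrelated to spindle axis or anaphase timing.

Could outward movement be an old pull relaxing? That requires substantial pre-tension, and our gel forms around already rounded cells, so there should be little. Could the arrest distort the forces? S-trityl-L-cysteine is reversible, and although a day's arrest will leave some cells delayed or abnormal, it is unlikely to reverse the pattern in those completing bipolar anaphase.

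So we wash out thymidine before the arrest, embed promptly after release, and image as soon as the gel sets, since divisions may already be starting. We select metaphase cells with horizontal spindles, away from the glass, and collect stacks every one to two minutes through cytokinesis. We calculate displacements from late metaphase, aligning cells by anaphase onset and spindle axis.

Outward movement at the poles during elongation indicates pushing, which is what we expect. Inward equatorial movement accompanies furrowing, while later convergence on protrusions indicates pulling. We compare collagen concentrations as deformation, since converting to force requires each gel's mechanics.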